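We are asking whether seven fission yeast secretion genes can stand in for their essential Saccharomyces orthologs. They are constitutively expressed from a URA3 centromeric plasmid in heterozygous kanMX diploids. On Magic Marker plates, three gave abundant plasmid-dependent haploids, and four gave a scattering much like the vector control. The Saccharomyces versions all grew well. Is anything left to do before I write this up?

Yes, those four need tetrad dissection. Your controls establish that the plates detect strong rescue, but feeble rescue can blend into that scattering. Something like a third of complementing genes may go unnoticed, and plating sometimes misses native genes too.

For each construct and its two controls, separate the spores of twenty tetrads on YPD and wait a week. Copy the plates to G418, uracil-free medium, and 5-FOA. Dissect more if you have fewer than about fifteen Ura-positive, G418-sensitive spores, since these indicate how many deletion spores had a chance of rescue.

Look for G418-resistant, Ura-positive colonies that fail on 5-FOA. Include pinpoint colonies and third survivors, as plasmids seldom reach every spore. If these recur, report complementation, calling it partial when they are consistently smaller than native rescues. If there are none and the native gene rescues, report no complementation under these expression conditions. A failed native control or a living empty-vector deletion spore leaves the question open.

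That one-third estimate is loose, and not every lab sees such losses. Show plate and tetrad outcomes side by side to check yours.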